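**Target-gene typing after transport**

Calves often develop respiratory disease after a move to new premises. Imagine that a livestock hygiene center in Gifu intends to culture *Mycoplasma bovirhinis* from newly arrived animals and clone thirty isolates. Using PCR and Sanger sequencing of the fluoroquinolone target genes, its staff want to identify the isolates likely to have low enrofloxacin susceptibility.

The job takes three reactions per isolate. Besides gyrA and parC, most Japanese field isolates carry a divergent homolog, parC′. About half of the double mutants have their Ser80 substitution only in this homolog, so the customary two reactions make them look like GyrA single mutants despite enrofloxacin MICs of about 8 µg/mL or more.

The center should therefore amplify gyrA, parC and parC′, each with its own primers, and sequence the products. It should predict low susceptibility when GyrA Ser83 is substituted together with Ser80 of either homolog (*E. coli* numbering).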